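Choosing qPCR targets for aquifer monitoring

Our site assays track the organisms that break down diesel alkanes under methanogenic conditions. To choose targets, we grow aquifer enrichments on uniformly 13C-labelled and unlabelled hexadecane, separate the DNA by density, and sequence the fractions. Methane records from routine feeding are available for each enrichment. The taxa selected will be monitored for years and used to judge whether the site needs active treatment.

1. Reserve twice the usual incubation time. Cultures can consume fully labelled hexadecane many weeks late, which the small kinetic isotope effect would never suggest. The evidence is sparse, so record both methane curves.

2. Calculate conversion regularly. Subtract methane in substrate-free bottles, then divide by 12.25 times the moles of hexadecane supplied. This shows each bottle's actual progress.

3. Harvest each treatment when it reaches your chosen conversion. This step matters most, because a single date can leave the true degrader barely labelled and missing from the assay panel. Share a date only if the curves overlap.

4. If monitoring is impossible, find the usual time to target, T. Take controls at 0.9T, T and 1.15T, and labelled bottles at 1.05T, 1.4T and 1.7T. These are planning estimates that trade replication for coverage of anything from no delay to a long one.

5. Measure conversion before extraction and select taxa enriched in heavy fractions against the closest control. Otherwise, differences in growth stage could determine your targets.

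6. Be wary of candidates found only after methane levels off, because cross-feeding also labels organisms that never attacked the alkane.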